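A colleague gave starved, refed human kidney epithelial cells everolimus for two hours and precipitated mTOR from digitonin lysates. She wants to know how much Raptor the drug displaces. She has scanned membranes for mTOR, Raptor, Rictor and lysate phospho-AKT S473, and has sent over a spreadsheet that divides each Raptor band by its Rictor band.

Most people would choose Rictor as the reference, because brief everolimus spares mTORC2 signaling. However, Rictor recovery can fall alongside Raptor even with phospho-AKT unchanged, since precipitation measures what survives extraction. Her ratio could therefore cancel a real effect. She should divide each partner by precipitated mTOR, divide that value by its vehicle counterpart, and report phospho-AKT separately. Evidence across cell types is thin, so about four matched biological replicates are needed to judge whether Rictor falls in her kidney cells.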